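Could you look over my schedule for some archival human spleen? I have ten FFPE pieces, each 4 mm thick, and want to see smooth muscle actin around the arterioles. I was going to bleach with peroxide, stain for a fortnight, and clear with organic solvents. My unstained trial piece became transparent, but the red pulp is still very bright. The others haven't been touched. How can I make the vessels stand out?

Add a copper bath between bleaching and staining, since residual blood pigment is probably responsible. You will find slide protocols that put copper at the end, but in cleared pieces like yours that takes down the actin signal along with the glow. You might gain no contrast, and you shouldn't expect washes to bring the staining back.

On the day bleaching ends, rinse twice in PBS, an hour each time. Make up 50 mM ammonium acetate containing 10 mM copper sulfate at pH 5, and rock the tissue in it for three hours in a dark container at room temperature. Repeat the two rinses and leave it in fresh PBS overnight. Then permeabilize, block, and stain. The effect will last through your fortnight and the clearing.

Not every lab sees the same benefit, and the penalty for treating late hasn't been well quantified, so start with one specimen. Quarter it to cover copper or none, each with and without primary. Keeping acquisition unchanged, read background and background-subtracted actin both outside and deep inside. Proceed if the pulp darkens and the arterioles keep their intensity.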